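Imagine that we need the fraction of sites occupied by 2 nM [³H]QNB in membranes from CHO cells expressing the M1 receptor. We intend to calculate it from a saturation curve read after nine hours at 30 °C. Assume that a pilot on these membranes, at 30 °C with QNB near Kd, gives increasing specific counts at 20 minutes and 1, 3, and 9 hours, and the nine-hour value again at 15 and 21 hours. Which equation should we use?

The decisive detail is that binding climbs to its nine-hour value and keeps it through 21 hours. A receptor preparation can instead peak early and then relax to a lower plateau, in which case the first flat stretch overstates final binding. The pilot shows no such behavior under our exact conditions, so we can use the ordinary derivation without further checks.

Let L be free ligand, B the bound sites, and Bmax all the sites. In the standard model, ligand binds empty sites and leaves occupied ones:

dB/dt = kon × L × (Bmax − B) − koff × B

A slope of zero lasts only a moment at a peak, but on our plateau it lasts for hours. We can therefore equate the two rates:

kon × L × (Bmax − B) = koff × B

Writing Kd for koff/kon and rearranging gives the occupied fraction:

B/Bmax = L/(Kd + L)

Run the nine-hour assay as intended and fit this equation to specific binding. With Kd expressed in nanomolar, calculate occupancy at 2 nM free QNB as 2/(Kd + 2).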